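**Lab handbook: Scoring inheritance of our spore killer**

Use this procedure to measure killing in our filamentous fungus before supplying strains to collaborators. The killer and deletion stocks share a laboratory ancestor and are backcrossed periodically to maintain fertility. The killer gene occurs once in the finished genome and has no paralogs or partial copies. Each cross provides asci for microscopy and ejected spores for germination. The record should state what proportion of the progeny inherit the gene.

1. Confirm the killer allele, deletion, and mating types in the two parents, because a stock mix-up would invalidate the cross. These checks suffice here. With multigene families such as wtf, backcrossing can let gene conversion turn a paralog into a suppressor, so close paralogs must be sequenced in both parents. Our gene has no such relatives, and that screen does not apply.

2. Cross killer with deletion, and set up a deletion-by-deletion control under the same conditions. The control shows how many spores fail without the killer.

3. Examine mature asci from both crosses and count aborted spores. Extra abortion in the test cross helps distinguish killing from biased recovery on plates.

4. Germinate spores without selection and genotype a random sample, since selecting for the deletion marker would discard the class you want to count.

5. Divide killer-bearing progeny by all progeny scored, attach a binomial confidence interval, and compare with 50%. Record this value directly as the transmission rate, because there is no paralog effect to correct for.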